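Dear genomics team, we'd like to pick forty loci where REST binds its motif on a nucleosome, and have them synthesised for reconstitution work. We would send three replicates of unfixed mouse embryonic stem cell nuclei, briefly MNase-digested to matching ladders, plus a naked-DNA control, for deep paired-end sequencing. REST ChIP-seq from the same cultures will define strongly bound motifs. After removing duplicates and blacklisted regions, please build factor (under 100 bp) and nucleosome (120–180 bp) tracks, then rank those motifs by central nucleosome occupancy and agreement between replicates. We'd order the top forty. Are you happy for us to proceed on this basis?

Your ranking would combine two population averages. ChIP-seq shows that REST occupies a motif in some cells, while the MNase track shows that the motif lies within a nucleosome-sized fragment in some cells. Nothing requires those to be the same cells, even within one culture. A locus that alternates between REST on open DNA and a nucleosome without REST would score on both. Since strongly bound REST sites generally have a depleted centre and positioned flanking nucleosomes, selecting the highest central occupancy could favour exactly those mixtures.

Fragment length adds a second ambiguity. In briefly digested nuclei, REST with its corepressors, or with incompletely trimmed flanking DNA, could yield fragments of 120 to 180 bp that contain no histones, although some labs see such an effect and others do not. Your nucleosome track would count these, and the short-fragment track could not identify them. The naked-DNA control addresses MNase sequence preference, matched ladders limit digestion differences, and filtering removes many mapping artefacts. None establishes which proteins occupied a fragment, and both misleading signals could agree beautifully between replicates.

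The missing evidence is REST and histone on the same short piece of DNA. That is worth obtaining before forty syntheses and reconstitutions, because a later failure to bind would leave you unable to tell a wrongly chosen locus from a missing cofactor. Deeper sequencing of the proposed libraries would not supply it.

We would therefore go ahead with the sequencing, but hold the order for one addition. Lightly crosslink cells from matching cultures, digest to mononucleosomes, and immunoprecipitate REST followed by histone H3, with IgG as the second-step control. We would retain motifs lying well inside nucleosome-length fragments that are reproducibly enriched over that control, then apply your ranking to those. If forty pass, order them, and if fewer pass, order only that smaller set. If none pass despite good REST recovery, do not order on the occupancy ranking alone, because the data would not support calling those loci sites of nucleosomal binding.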